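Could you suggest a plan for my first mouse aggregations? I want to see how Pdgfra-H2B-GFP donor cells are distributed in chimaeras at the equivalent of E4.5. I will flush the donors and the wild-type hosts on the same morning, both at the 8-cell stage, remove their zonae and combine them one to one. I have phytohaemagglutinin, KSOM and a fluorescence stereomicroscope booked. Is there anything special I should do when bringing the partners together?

Chimaeras like yours arise when two sets of early blastomeres compact together and only afterwards form their lineages. Positioning becomes important when the donor is an intact late inner cell mass. Its primitive endoderm must then touch the host, because otherwise it stays outside in place of trophectoderm and prevents development to term. Your donors have eight cells and no endoderm yet, so pair them any way round. Stick them together in M2 with phytohaemagglutinin, rinse, culture in KSOM under oil for about 48 hours, and image as intended.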